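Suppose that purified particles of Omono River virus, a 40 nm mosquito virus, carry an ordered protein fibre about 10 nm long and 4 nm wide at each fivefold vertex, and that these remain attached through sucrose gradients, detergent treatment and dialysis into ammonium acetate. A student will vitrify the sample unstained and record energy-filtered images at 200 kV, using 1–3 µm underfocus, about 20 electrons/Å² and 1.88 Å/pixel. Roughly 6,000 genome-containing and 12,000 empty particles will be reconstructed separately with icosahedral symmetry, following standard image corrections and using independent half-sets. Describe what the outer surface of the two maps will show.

Let's begin with what makes the image. Unstained cryo-EM responds to the electrostatic potential of protein against ice, and reconstruction reinforces whatever occupies the same position in every particle. A fibre 10 nm by 4 nm represents roughly 100 kDa and spans about 53 by 21 pixels. It may be faint in one image, but thousands of particles provide ample signal.

Could symmetry erase it? We are told that it is ordered and present at every vertex, so icosahedral averaging places fibre upon fibre. If it is, say, a trimer on a fivefold axis, we smear its detail around that axis but retain a rod. Losing it would take low occupancy or substantial flexibility, contrary to our premise. We just need a box and mask that comfortably enclose the full 60 nm diameter.

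Could something imitate it? Noise accumulates on symmetry axes, and defocus produces fringes. Without fibres, however, we would see bare vertices with perhaps small, irreproducible blobs. A continuous 10 nm projection in both half-maps and both particle classes would be hard to explain that way. The genome lies inside the shell, so it should neither create nor conceal one.

We should therefore see essentially the same outer surface in both maps: a roughly 40 nm capsid with twelve projections, one at each fivefold vertex, each about 10 nm long and 4 nm wide. The fibres may be less detailed than the shell, and the main difference between the maps will be the internal genome density.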